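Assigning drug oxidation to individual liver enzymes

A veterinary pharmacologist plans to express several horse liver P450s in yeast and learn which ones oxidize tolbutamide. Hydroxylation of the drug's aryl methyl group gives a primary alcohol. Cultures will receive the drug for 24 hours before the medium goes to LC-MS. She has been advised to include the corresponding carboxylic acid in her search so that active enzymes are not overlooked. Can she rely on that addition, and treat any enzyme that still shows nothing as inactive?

Including the acid closes one route to a false negative, but a blank culture still needs a second assay.

Without the acid on the target list, an active enzyme can go entirely unseen. This happens with pinoxaden and grass CYP81s, whose day-long yeast cultures contain the acid while the alcohol is undetectable in the medium. That behavior is known for wheat and Echinochloa enzymes in one host strain. A liver enzyme acting on tolbutamide may leave alcohol, acid or a mixture, so both belong in the search.

Even a complete target list cannot reveal activity that the assay fails to bring out. Maize CYP81A9 hydroxylates nicosulfuron in microsomes but yields no detectable product in cultures given a lower dose, perhaps because too little enters the cells. Conversely, some wheat CYP81s reveal their activity toward clodinafop in live yeast and show none in microsomes.

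The procedure therefore has five steps.

1. Dose expressing and empty-vector cultures together, and collect medium after roughly 3 hours and again after 24.
2. Add 15.995, 13.979 and 29.974 Da to the parent mass for the alcohol, aldehyde and acid. For tolbutamide, the [M+H]+ targets are 287.106, 285.090 and 301.085.
3. Verify products by fragmentation or against standards. Accept P450-dependent carboxytolbutamide as evidence of oxidation, with or without hydroxytolbutamide.
4. Assay the negatives as microsomes supplied with NADPH, using the same targets. Any enzyme first found negative in microsomes needs a 24-hour culture. Where the formats conflict, repeat them at equal drug concentrations.
5. Use a known substrate to establish that each protein works, remembering that success with it does not validate a tolbutamide negative.

The pharmacologist should add the acid, accept the confirmed positives, and reserve the word inactive for functional enzymes that give neither product in either format.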